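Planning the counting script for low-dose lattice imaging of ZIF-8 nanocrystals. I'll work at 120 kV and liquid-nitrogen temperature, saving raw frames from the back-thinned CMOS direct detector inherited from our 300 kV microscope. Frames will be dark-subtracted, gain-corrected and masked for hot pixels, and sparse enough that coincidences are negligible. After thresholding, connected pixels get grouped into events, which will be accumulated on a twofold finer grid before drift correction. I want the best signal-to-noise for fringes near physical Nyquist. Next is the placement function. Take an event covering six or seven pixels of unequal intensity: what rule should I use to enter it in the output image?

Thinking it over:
My first instinct is to put one count at the intensity-weighted centroid, which would be right if the cluster were charge spreading symmetrically from the entry point. Merged electrons and hot pixels could spoil that, but sparse frames and masking deal with them. Rounding onto the twofold grid costs only a modest amount at physical Nyquist, and back-thinning removes most of the electrons that would return from the substrate.

The voltage is more troublesome. This sensor came from a 300 kV instrument, and at 120 kV electrons scatter more strongly and can travel sideways through it, depositing more energy as they slow. A lopsided patch of six or seven pixels may therefore be a track whose brightest part lies far from its start. Both the centroid and the peak pixel could miss by a pixel, which at Nyquist puts the count on the opposite phase of the fringe.

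A point entry contributes full noise power at every frequency, however badly it is placed. If half my events were located perfectly and half had random fringe phase, entering all as points would retain a quarter of the ideal squared signal-to-noise, while suppressing the bad half at that frequency would retain a half. A common blur cannot achieve this, since it scales signal and noise together. The width has to vary with the event, so that compact ones stay sharp and extended ones contribute mainly at low frequencies. Each footprint approximates that uncertainty, provided I divide out the randomly varying deposited energy.

So I'll enter each event as its own intensity pattern normalized to a total of one, sharing every pixel's weight among its four subpixels. I'm moderately confident this will beat centroids, with the gain depending on how track-like the clusters really are. Because ZIF-8 tolerates so little dose, I'll reuse one saved movie to compare both rules, judging lattice peaks against the neighbouring noise floor, since fringe contrast alone would favour points.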